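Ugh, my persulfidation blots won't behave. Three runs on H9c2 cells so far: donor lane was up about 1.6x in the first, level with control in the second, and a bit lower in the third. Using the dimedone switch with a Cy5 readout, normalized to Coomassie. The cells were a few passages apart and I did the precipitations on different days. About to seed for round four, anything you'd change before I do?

Yes, I'd change the design so that round four separates handling noise from a weak donor effect. So far you have no consistent increase, and my first suspect is variable processing.

- Seed three dishes per condition from one passage and harvest at 70 to 80% confluence, since H9c2 cells drift when crowded. Process everything together, and split one lysate into duplicate preps.
- Standardize the methanol/chloroform precipitations. Avoid overdrying, redissolve completely in SDS, and equalize protein before adding one batch of Cy5 mix.
- Keep blocking consistent, using fresh 5 mM NBF-Cl in the lysis buffer for 30 minutes at 37 °C in the dark.
- If your donor is a sulfide salt, dissolve it just before use and time each dish, because H₂S escapes quickly. Sulfide cannot directly modify reduced thiols, and a brief pulse may give no measurable increase. This varies between labs and cells, so check yours beside a positive control of 100 µM Na₂S₄ for 10 minutes.
- Scan Cy5 and the NBF signal at 488 nm before Coomassie staining, and use their ratio. Include a control without DAz-2 to measure dye background.

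If the split preps disagree, fix the handling. If they agree and only polysulfide responds, try a donor time course at 5, 15 and 30 minutes, plus one and four hours. If polysulfide fails too, test it directly on lysate before blocking, and replace the labeling reagents if that stays flat.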